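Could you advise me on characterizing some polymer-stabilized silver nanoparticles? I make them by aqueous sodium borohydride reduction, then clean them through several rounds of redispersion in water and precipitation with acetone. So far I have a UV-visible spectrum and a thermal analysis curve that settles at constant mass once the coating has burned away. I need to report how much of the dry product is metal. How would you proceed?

Start with a direct silver determination: dissolve a known mass in nitric acid, analyze it by plasma emission, and divide the silver found by the mass taken.

Until then, report your thermal residue as a maximum. Spent borohydride forms sodium borate, which can dissolve and precipitate again with each cleaning round. It also remains after burning, so constant mass cannot prove that only metal is left. The salt may approach a quarter of the crystalline solids, although typical amounts are poorly established.

Finally, compare assay and residue. Agreement supports a silver-only residue, while a deficit warrants boron and sodium analysis.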